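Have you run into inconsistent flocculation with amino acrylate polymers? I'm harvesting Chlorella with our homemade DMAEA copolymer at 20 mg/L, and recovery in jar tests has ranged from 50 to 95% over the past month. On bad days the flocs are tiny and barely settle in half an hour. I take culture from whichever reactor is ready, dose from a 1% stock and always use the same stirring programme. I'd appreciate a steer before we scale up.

My first suspect is the stock, if you keep it between tests. DMAEA esters hydrolyse in water, losing the positive charge that captures cells. Make it fresh, or keep it refrigerated at pH 3 to 4. Mild acid protects less than the pH drop suggests, so check it against fresh stock before relying on it for weeks.

Next is the culture. Photosynthesis can push pH above 9, which discharges the amines, while denser or older cultures need more polymer because of extra cells and secreted organics.

Split one culture and compare old and fresh stock, each at native pH and pH 7. If neither change helps, try 5, 10, 20, 40 and 80 mg/L, since overdosing also gives tiny flocs. If washed cells in fresh medium settle better, blame organics and harvest earlier.

For scale-up, fix the pH and dose per gram of biomass. If pH control is impractical, use a quaternised version.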